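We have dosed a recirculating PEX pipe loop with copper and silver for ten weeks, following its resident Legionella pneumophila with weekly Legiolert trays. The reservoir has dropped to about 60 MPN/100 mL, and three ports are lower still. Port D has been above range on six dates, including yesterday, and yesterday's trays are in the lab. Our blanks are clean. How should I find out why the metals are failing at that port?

Most people would dilute the port D sample to bring it into range, but that cannot reveal what is growing. Another bacterium living in that port could saturate trays every week, even while the reservoir's positives are real.

Keep all of yesterday's trays. Working at BSL-2, randomly pick ten positive wells per tray, covering both sizes, or take them all if there are fewer. Run L. pneumophila-specific PCR. Ten confirmations out of ten put the true-positive fraction above 74% with 95% confidence.

Report trays that pass with the number of wells tested. After any failure, test that tray's other positives and look up the MPN using confirmed wells only, or call it unquantifiable. Never apply a percentage correction, since MPN is nonlinear.

Streak PCR-negative wells on BCYE agar, retest the colonies, and identify recurring strangers by 16S sequencing. Next week, draw a liter per location so you can add plates and bulk-water qPCR.

Judge the metals only on confirmed counts, leaving older readings presumptive. Interference at port D would not itself prove that dosing works.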